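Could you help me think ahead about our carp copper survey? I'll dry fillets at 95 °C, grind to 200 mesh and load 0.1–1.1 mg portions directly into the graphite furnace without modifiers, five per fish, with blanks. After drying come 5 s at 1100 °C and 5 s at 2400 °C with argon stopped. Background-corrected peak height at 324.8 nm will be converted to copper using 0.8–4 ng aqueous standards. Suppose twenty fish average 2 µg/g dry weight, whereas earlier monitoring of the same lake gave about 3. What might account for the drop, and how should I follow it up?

Your calibration assumes that a nanogram of copper gives the same peak height from fish powder as from solution. Height depends on how quickly atoms are released, and copper held in char and ash can emerge more slowly, giving a lower, broader peak. With no modifier and only 5 s of pyrolysis, a loss of a third is plausible, and that is your entire drop. Blanks, background correction and replicates would not reveal it. Also, at 2 µg/g, portions below 0.4 mg fall under your lowest standard.

Before the survey, switch to integrated absorbance, check that the peak returns to baseline, and use portions of about 0.5–1.1 mg. Run a certified fish reference material, and compare several of your powders with acid digests. If these agree, compare season, fish size, tissue and dry-weight basis with the earlier monitoring, ideally reanalysing archived samples.

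The drop could come entirely from your calibration, so do not report a decline in the carp until the method has passed those checks.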